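In animal joint Simon experiments, a compatibility effect in the full and joint tasks but not the solo half task is usually read as co-representation of the partner. That inference is unsafe. Capuchins trained only on two-choice trials respond on nearly every solo trial, including those that require withholding. With go and no-go trials equally frequent, this forces 50% accuracy on compatible and incompatible trials alike, so the difference is zero by arithmetic. After go/no-go training, they show a compatibility effect without a partner.

Results differ between labs, so check your own animals by tabulating absolute accuracy and go and no-go response rates. If go responses clearly exceed no-go responses, estimate the solo effect directly; if both rates are near 100%, train and retest with this workable schedule:

1. Using central stimuli, give 20 forced trials (10 per stimulus), then 40-trial blocks. Reward correct responses and correct withholding with one 45 mg pellet, and follow errors with a 5 s timeout.
2. Lengthen the response window stepwise from 1 s to 5 s, advancing after two consecutive blocks at 80% or better.
3. Before each test, give 20 forced trials, then 10-trial blocks until 8 are correct.
4. Run 40 balanced trials with left or right stimuli with withholding rewarded, and 40 with it unrewarded, varying the order. This controls for the joint task's reward pattern.
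5. Confirm selective withholding at test, then fit a binomial mixed model of accuracy with subject as a random effect.

Expect partial improvement, with withholding on roughly a third of no-go trials and few go trials.

Whether constant responding reflects misunderstanding or poor inhibition is unknown. The solo effect may come from joystick movement itself, but carried-over left-right associations or extra practice pushing one way could instead create it during retraining. It therefore does not prove that an earlier joint effect was nonsocial. Measuring withholding exposes a failed control either way.

This pattern holds for brown capuchins at one facility, with visual stimuli, joysticks and accuracy as the measure. Constant responding also occurs in manual tasks with marmosets, capuchins and Tonkean macaques, whereas humans usually withhold appropriately. The ordinary Simon effect in the full task remains valid. Retraining is untested with other apparatus, other species or animals without two-choice experience, so treat a solo effect there as possible but not assured.

By default, report absolute accuracy and withholding rates alongside difference scores, and require selective withholding in the solo control before interpreting a joint effect as social.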